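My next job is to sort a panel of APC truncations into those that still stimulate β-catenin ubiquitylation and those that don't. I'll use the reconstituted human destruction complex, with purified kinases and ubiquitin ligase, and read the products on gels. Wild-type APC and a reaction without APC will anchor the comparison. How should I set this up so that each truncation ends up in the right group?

What matters most is the distance between my anchors. With fully active kinases, this system makes poly-ubiquitylated β-catenin without APC, and wild type adds only moderately at 15 to 60 minutes. Even partly active truncations show no clear gain over baseline. A routine endpoint would therefore put working proteins in my inactive group.

Holding GSK3 partly back opens the gap, because the reaction loses more output without APC than with it. That gives me this order of work.

First, I'll assemble reactions at 25°C with 1 µM β-catenin, 150 nM AXIN1-CK1α-GSK3β, 100 nM neddylated SCF-βTrCP and 5 mM ATP, plus E1, E2 and ubiquitin. APC will be at 200 nM where present.

Second, I'll run just the two anchors through a CHIR-99021 titration with a vehicle control. For this mixture, the setting to use is 5 µM with a 30-minute stop. The drug competes with ATP, so I'll titrate again if I alter ATP or kinase. I won't substitute the CK1 inhibitor D4476, which doesn't widen the gap under these conditions.

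Third, I'll sample that pilot at around 2, 5, 15 and 30 minutes. A large early stimulation in vehicle that fades as substrate disappears would suggest a ceiling, and an earlier stop might suffice. If only the drug improves stimulation at equal no-APC conversion, substrate depletion can't explain everything.

Fourth, unless vehicle already gives me a wide gap, I'll run the whole panel and both anchors in replicate at the same inhibitor dose. Some reaction persists at that dose, so my negative control will lack the AXIN1-kinase complex.

Finally, I'll calculate the poly-ubiquitylated share of total β-catenin in each lane and divide by the no-APC share. I expect roughly sixfold for wild type, about threefold for both T1556* and Q1338*, and no gain for S811*. Any truncation reproducibly above the matched no-APC reaction goes into my active group.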